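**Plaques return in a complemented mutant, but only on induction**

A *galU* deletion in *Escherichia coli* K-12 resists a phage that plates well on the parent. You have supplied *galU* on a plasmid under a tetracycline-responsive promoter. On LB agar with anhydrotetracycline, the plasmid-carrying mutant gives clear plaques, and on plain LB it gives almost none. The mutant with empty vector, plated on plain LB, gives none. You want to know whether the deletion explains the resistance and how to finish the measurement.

**Likely cause.** The construct is working, and restored *galU* expression has restored infection.

Rescue that appears only on induction is doubtful when the gene acts in sugar or surface-polysaccharide metabolism and the inducer is itself a sugar. Adding arabinose, for instance, changes the available sugar as well as expression, and it can reverse a mutant's phenotype without the missing gene. That can happen even when no bypass appears on a pathway map and no recovery appears in a bulk polysaccharide assay.

Here the inducer is anhydrotetracycline. It supplies no sugar, and the plates are otherwise the same, so that explanation does not apply. Read the result as ordinary complementation.

**Finish the measurement as usual.**

1. Grow the parent, the empty-vector mutant and the complemented mutant to similar densities, maintaining selection for the plasmids.
2. Pour lawns from one batch of LB, with and without your working dose of anhydrotetracycline. Protect the inducer from light and check that the lawns grow evenly.
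3. Spot tenfold dilutions of one phage stock on each lawn. Count individual plaques, since clearing under a concentrated spot does not prove productive infection.
4. Calculate each titer as plaques divided by the product of the volume plated in milliliters and the dilution, such as 0.000001.
5. Calculate efficiency of plating as the titer on the test strain divided by the titer on the parent on the same medium. Give a detection limit wherever you find no plaques.
6. Repeat with independent cultures, and test any further phage separately.

**Interpretation.** An efficiency near one in the induced, complemented strain indicates full rescue. A few plaques without inducer probably reflect promoter leakage and support the conclusion, because the empty vector gives none. Report that *galU* complements the defect on LB. There is no need to change promoters or screen a panel of sugars first.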